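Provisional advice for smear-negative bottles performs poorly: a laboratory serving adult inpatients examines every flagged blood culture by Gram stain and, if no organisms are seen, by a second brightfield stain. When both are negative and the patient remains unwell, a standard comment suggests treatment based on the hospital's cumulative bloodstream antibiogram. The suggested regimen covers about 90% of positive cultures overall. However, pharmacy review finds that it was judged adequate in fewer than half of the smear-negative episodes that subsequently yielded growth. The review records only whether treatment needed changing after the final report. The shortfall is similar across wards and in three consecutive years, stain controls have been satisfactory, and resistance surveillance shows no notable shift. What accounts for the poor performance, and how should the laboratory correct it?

The likeliest explanation is that the advice is based on the wrong population, and chiefly misses yeasts. The cumulative antibiogram is dominated by organisms that are rarely missed, such as E. coli and staphylococci. A second stain tends to catch faint Gram-negative rods, but yeasts, especially Candida albicans, can escape both, perhaps because sparse or clumped cells miss the sampled drop. They can therefore become the largest group left, and antibacterial regimens do not cover them. Campylobacter, Helicobacter, some anaerobes and mycobacteria are other possibilities. That would produce a stable shortfall despite good controls and unchanged resistance, though the mix may vary with your bottles and stain.

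The review's endpoint may also exaggerate the problem, since "needed changing" could include de-escalation from an effective drug. Neither explanation can be confirmed until you know what grew.

1. Retrieve the three years of smear-negative episodes with growth, counting each patient once. List the organism, susceptibility and reason for changing treatment. A cluster of uncovered species confirms selection, whereas mostly covered organisms point to the endpoint. For each organism group, calculate the proportion of all its positive cultures missed at each staining step. If ordinary bacteria predominate, reread the stored slides for sparse cells or material lost during staining.

2. Withdraw the standard comment now. Replace it with: "Bottle flagged positive, no organisms seen, subculture in progress. Negative smears do not exclude candidaemia or bacteraemia. If the patient remains unwell, please discuss treatment, including antifungal cover, with microbiology today."

3. Evaluate acridine orange if you can access a fluorescence microscope, because it may reveal yeasts and bacteria that brightfield stains miss. For faint bacteria, try a carbol fuchsin counterstain if that is not already your second stain, and an acid-fast stain for immunocompromised patients or those with long-term lines.

4. Subculture immediately to blood and chocolate agar in CO2, with Sabouraud, anaerobic and microaerobic plates. Hold for at least five days, checking daily for yeasts. Work in a cabinet, since Brucella can present this way. Refer for 16S and fungal ITS sequencing if suspicion persists without growth.

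5. Rebuild the advice with pharmacy and infectious diseases from this subgroup's organisms, including when to start an echinocandin. With fewer than about 30 isolates, favour individual advice over percentages. Include the proportion of smear-negative flags that never grow, usually most of them, so that false alarms do not prompt needless escalation.

Then reaudit, scoring whether the suggested regimen was active against the isolate.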